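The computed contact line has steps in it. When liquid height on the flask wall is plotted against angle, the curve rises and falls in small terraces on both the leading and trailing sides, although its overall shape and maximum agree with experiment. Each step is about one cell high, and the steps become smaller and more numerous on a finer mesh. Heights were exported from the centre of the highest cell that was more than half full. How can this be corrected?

The steps come from the export method, so you can correct them in post-processing. Taking the centre of the highest cell that is more than half full rounds every height to a mesh row, which is why the terraces are one cell high and shrink with refinement.

Instead, create an isosurface at a liquid volume fraction of 0.5 using interpolated node values, intersect it with the flask wall and export the coordinates of that line. Convert these to angle and height about the flask's own axis. In ParaView, apply Cell Data to Point Data and then Contour on the wall surface.

If you prefer your existing script, find the two vertically adjacent wall cells that bracket 0.5 and interpolate between them. For example, fractions of 0.8 at 20 mm and 0.3 at 21 mm give a height of 20.6 mm. If a wall film produces several crossings, sample just inside the film and keep that offset for every case.

A slight ripple may remain because the interface is only a cell or two thick. Averaging several settled snapshots, aligned by shaker angle, will reduce it, and is safer than smoothing, which can clip the crest. Your saved fields are all you need, and the maximum should move by less than about one cell.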